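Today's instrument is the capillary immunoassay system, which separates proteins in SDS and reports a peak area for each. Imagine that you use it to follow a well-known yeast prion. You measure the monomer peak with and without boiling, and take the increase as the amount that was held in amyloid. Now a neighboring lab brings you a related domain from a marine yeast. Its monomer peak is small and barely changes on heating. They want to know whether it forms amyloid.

You cannot tell them yet. Your subtraction assumes that boiling turns polymer into monomer. An unfamiliar amyloid may remain largely polymeric, so the peak hardly grows even when plenty is present.

You need to see the polymers themselves. Take gently cleared lysate in 1% SDS and 50 mM DTT, and divide it between two tubes. Give one about 7 minutes in boiling water while the other waits on the bench. Separate both on 1.8% agarose containing 0.1% SDS, then blot, wells included.

Here is the rule to write down: a polymer smear from either tube counts, whether or not it ever collapses. Sometimes only the boiled tube gives one, perhaps because the original assemblies were too big to enter the gel. Run your familiar prion alongside, where its collapse verifies the heating, and include a soluble control.

We have too few examples to say how often this happens. If you see it, seek support from thioflavin T staining and hexanediol resistance in cells before calling the structure amyloid.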